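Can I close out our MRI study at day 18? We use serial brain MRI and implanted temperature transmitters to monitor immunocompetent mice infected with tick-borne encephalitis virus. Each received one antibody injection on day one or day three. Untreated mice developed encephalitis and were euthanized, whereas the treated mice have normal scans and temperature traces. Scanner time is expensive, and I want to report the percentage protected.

A day-18 percentage would count any mouse whose disease is merely postponed as protected. MRI shows tissue changes and telemetry shows physiology, so both can look normal while virus persists. After a single antibody dose, infection can rebound in two to three weeks despite a normal immune system. Some neurotropic infections then kill beyond two months.

Keep the transmitters recording and continue clinical checks for several months, with humane endpoints in place. That matters more than frequent MRI. Use separate animals to measure viral RNA at the inoculation site and in the cord and brain by quantitative RT-PCR, and test final survivors likewise.

Measure antibody half-life too, then plot relapses against the fraction left, 0.5^(days since dosing/half-life). Add treated mice without adaptive immunity. If your intact mice relapse on the same schedule, host control has probably failed.

Report long-term survival separately for your two injection days. Day one should do better, although exceptions are possible. Labs disagree and late relapse may not occur in every model, so let your extended records settle both questions.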